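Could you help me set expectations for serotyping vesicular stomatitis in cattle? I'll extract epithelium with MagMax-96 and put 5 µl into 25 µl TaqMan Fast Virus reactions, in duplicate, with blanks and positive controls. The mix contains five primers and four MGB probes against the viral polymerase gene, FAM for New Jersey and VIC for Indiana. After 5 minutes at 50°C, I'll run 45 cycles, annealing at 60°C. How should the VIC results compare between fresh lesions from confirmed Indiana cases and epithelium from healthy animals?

I start with what generates VIC fluorescence: the polymerase must cleave an Indiana probe bound within an amplifying product. Could cattle nucleic acid do that over 45 cycles? Nine oligonucleotides offer opportunities for mispriming, but a false product would also need a closely matching probe site, and MGB probes discriminate well at 60°C. Primer dimers ordinarily give no signal, and foot-and-mouth disease virus and other causes of similar lesions lack the target. Without Indiana RNA, I would therefore expect a flat trace. An occasional very late curve would suggest carryover, which the blanks help identify, and would look quite different from a strong lesion result.

Could anything hide a true signal? Inhibitors or sequence mismatches could delay it, but fresh lesion epithelium is rich in virus and magnetic-bead extraction removes most inhibitors. Losing detection would take a delay of many cycles, which is unlikely for strains the assay covers. Five minutes of reverse transcription is standard for this mix.

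I expect clear VIC amplification in both duplicates from confirmed Indiana lesions, at a rough Ct of 15 to 30, with FAM negative. Healthy epithelium and blanks should give no VIC Ct. I would re-extract any sample giving an isolated late signal before calling it positive.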